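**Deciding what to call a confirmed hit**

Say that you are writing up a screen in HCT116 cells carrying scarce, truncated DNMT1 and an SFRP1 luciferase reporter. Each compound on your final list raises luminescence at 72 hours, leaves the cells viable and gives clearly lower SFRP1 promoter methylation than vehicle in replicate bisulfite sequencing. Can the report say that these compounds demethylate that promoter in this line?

**Diagnosis:** Nothing is wrong here. Mislabeling arises when luminescence alone is taken as proof of demethylation, since EZH2, EED and class I HDAC inhibitors can light up these cells while the promoter stays methylated. Your list already rests on a direct measurement of methylation against vehicle, at the locus and in the line that your claim concerns.

**Action:** No further control is needed. Present the bisulfite results beside the reporter readings, and describe the compounds as demethylating the SFRP1 promoter in these cells.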